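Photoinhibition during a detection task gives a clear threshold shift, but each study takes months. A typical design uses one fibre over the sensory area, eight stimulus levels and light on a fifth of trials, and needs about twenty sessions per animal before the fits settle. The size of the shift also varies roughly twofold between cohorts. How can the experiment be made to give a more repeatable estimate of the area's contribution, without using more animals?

I would first make the inactivation more complete and consistent. A single fibre often silences only part of an area, so differences in placement and expression become differences in effect size, which extra sessions cannot average away.

- Map the area functionally in each animal and cover it with a broad spot or several fibres. Use a transgenic opsin line if possible, and verify suppression and its spread by recording.
- Cover both hemispheres. Unilateral silencing can shift threshold through bias, towards "no" when contralateral to the stimulus and "yes" when ipsilateral. Evidence is mixed, so first compare each side and both together with light-off trials, at matched power per site. If bias cancels bilaterally, concentrate trials there and use the remaining sensitivity loss, which may be much smaller, as your estimate.
- Test about three light powers, with opsin-free controls for heating. A shift that plateaus with power depends less on expression.
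- Replace the eight levels with blanks, one easy level and three or four placed adaptively around each condition's threshold.
- Raise light trials to about a third, checking that control performance holds. This gives the same number in twelve sessions as you now get in twenty.
- Fit all animals in one hierarchical model, and report the log threshold ratio at a fixed d′ to separate sensitivity from bias.

Before changing anything, plot existing shifts against fibre position, expression and session number. If the effect shrinks across sessions, the animals are probably compensating, and a fixed early testing window will be both faster and more repeatable.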